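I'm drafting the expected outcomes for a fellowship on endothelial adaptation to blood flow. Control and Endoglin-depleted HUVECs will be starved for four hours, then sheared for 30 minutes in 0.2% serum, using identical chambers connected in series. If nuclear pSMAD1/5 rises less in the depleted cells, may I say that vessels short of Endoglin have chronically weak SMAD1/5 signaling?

Reviewers might ask about unequal shear, but identical chambers in series carry the same flow. The larger leap is from a brief response on meager supplies to a lasting state amid plenty. Losing a molecule that aids ligand binding tends to hurt most when ligand is sparse, and the first response needn't resemble the settled one.

Your medium contains only a trace of the BMP9 and BMP10 in blood. Endoglin probably matters so much there for that reason, and your sentence could get even the direction of the chronic effect wrong.

In cultured HUVECs, the early deficit in 0.2% serum becomes undetectable in 20%. Given 24 hours of flow in 20%, depleted cells have higher pSMAD1/5 than controls. Vessels still need their own confirmation.

Propose unstarved cultures in 20% serum as the principal condition, sampled at 30 minutes and 24 hours under 1 and 30 dyn/cm². Corroborate the signal with ID3 and EDN1 transcripts, and base any statement about adaptation on the day-long samples.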